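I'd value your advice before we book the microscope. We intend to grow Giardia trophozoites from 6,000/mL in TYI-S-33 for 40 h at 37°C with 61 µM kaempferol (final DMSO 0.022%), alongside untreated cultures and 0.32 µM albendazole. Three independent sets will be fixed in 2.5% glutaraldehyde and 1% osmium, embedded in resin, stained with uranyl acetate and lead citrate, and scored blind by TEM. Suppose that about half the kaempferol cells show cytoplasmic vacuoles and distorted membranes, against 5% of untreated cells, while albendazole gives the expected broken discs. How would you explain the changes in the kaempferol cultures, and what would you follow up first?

Let's go through what touches these cells besides kaempferol. DMSO can disturb membranes, and our untreated cultures lack it, but 0.022% is only about 3 mM. We would expect structural damage nearer the percent range, so even 40 hours is very unlikely to take us from 5% to half the cells.

Next we have harvesting, glutaraldehyde, osmium, embedding and staining. Chilling and fixation can produce blebs or vacuoles, but the untreated cells share those steps and look largely normal. Retained kaempferol might reduce osmium and darken some structures, although that would hardly create vacuoles. We should simply distinguish the new vacuoles from Giardia's normal peripheral vesicles, and collect attached and floating cells alike.

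So we would read this as real kaempferol-induced injury, involving membranes or vesicle handling. Albendazole's broken discs show that we can detect cytoskeletal damage, and intact discs with kaempferol would suggest a different action. Vacuoles are common in dying cells, however, so they don't identify a target or death pathway.

We can book the microscope. Our first follow-up should be an earlier time course, say 6, 12 and 24 hours with matched vehicle, pairing morphology with counts, membrane integrity and regrowth after washout. That tells us whether the changes precede death or accompany it.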